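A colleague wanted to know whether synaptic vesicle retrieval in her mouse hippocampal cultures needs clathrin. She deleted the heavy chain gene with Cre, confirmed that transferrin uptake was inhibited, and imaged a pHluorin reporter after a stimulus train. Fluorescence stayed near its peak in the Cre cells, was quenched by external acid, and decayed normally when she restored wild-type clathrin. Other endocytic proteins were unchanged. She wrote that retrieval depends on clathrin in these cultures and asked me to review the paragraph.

Her reading stands. A transferrin control misleads when retrieval looks normal and someone infers independence. Uptake is largely lost with a quarter of clathrin left, whereas retrieval may hold until nearer an eighth, even at body temperature. Such a claim needs both processes plotted against measured residual protein. Here, however, retrieval failed and was rescued, so her depletion was evidently sufficient. She can submit the paragraph without a deeper series. Results from other labs are mixed, so she should check the effect again before extending the claim to another preparation.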